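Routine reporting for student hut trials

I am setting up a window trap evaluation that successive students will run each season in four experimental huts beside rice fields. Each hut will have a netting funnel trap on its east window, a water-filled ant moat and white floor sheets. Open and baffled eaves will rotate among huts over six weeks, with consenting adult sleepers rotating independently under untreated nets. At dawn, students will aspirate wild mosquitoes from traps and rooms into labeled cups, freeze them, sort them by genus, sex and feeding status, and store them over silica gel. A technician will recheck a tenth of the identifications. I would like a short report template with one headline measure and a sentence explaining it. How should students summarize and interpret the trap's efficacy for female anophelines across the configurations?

The usual summary would be the number of female anophelines in the trap divided by the total recovered from trap and room. Reading that as efficacy assumes that mosquitoes which miss the trap remain available for counting. That is approximately true in a hut with baffles, which hinder escape. With open eaves, mosquitoes can leave before dawn by the way they entered, disappearing from the denominator.

For illustration, suppose 100 females enter each hut and 30 reach each trap. If 60 remain in the baffled room but only 20 remain in the open one, the apparent efficacies are 33 and 60 percent, although both traps caught the same share of entrants. Rotation cannot remove this bias, because it travels with the eave configuration. Baffles may also reduce entry (findings on this are mixed across labs), so these collections cannot separate how many entered from how efficiently they were trapped. That would require measuring eave exits or releasing known numbers.

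Other risks look smaller. Ant moats limit scavenging, and white sheets help students find dead mosquitoes. Rotation spreads out differences among huts and sleepers, while running both configurations on the same nights handles fluctuating emergence from the rice fields. East-facing traps share the same dawn cue. Sorting to genus is adequate for a result about anophelines collectively, although the species mixture may vary between seasons.

I would make the headline the mean number of female anophelines caught in the window trap per hut-night, reported for each configuration, with room counts kept as supporting data. The template could read: "Window traps caught an average of [X] female anophelines per hut-night with open eaves and [Y] with baffled eaves, over [N] and [M] hut-nights; these yields reflect both entry and exit behavior and do not measure the proportion of entering mosquitoes captured, because escapes through the eaves were not counted." I am confident that a percentage labeled efficacy would risk misleading students, though the size of the bias is unknown.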